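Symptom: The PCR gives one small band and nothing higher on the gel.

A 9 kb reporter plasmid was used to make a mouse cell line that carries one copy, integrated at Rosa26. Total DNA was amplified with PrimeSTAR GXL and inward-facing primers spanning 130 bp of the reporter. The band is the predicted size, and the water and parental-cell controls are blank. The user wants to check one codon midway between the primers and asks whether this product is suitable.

Action: Sequence the small band as usual. A second, long band is expected when the template is a small circle or a tandem repeat. On a circle, GXL makes the entire plasmid plus the 130 bp overlap despite competition from the short product, giving internal copies of both primer sites. This line has a single integrated copy, which offers no route around, so one band is correct. Purify it, sequence both strands and trim the primers. The codon lies between them and therefore reflects the template.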